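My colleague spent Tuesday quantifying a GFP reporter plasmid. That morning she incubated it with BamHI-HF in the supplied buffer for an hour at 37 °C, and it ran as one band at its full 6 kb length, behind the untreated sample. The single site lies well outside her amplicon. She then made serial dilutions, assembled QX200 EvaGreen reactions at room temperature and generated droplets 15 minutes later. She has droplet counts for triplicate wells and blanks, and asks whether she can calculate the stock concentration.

She can go ahead with the ordinary calculation.

Room-temperature setup deserves scrutiny when the enzyme is expected to do its cutting inside the PCR mix. BamHI-HF can leave most plasmid supercoiled in EvaGreen Supermix under those conditions, and supercoiled molecules may amplify poorly and be undercounted. Her plasmid, however, was cut in the enzyme's own buffer and shown to be linear before it met the supermix. Nothing remained to be digested on the bench, so she needs neither a warming step nor another gel.

The analysis should proceed as follows.

1. Check the accepted droplet count in each well. The customary minimum is 10,000, and wells with obvious droplet damage should be excluded.
2. Inspect the amplitude plots and place the threshold between the negative and positive clusters. Confirm that the blanks show no more than the assay's usual background.
3. Select dilutions that contain plenty of both positive and negative droplets. Nearly saturated and nearly empty wells give imprecise estimates.
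4. Calculate the mean copies per droplet as −ln(negative droplets/total droplets). Divide by the droplet volume, nominally 0.00085 µL, to obtain copies per microliter of reaction. The instrument software normally does this step.
5. Multiply by the assembled reaction volume divided by the template volume, and then by the total dilution factor. For 2 µL of template in 22 µL, the first multiplier is 11. To describe the original stock, she must also include the dilution made when setting up the digest.
6. Check that the usable dilutions agree after correction, then report their mean and the variation among replicates.

Each linear plasmid carries one intact target, so the result can be reported directly as plasmid copies per microliter. She should record the measurement date and file the morning's gel image with the droplet data.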